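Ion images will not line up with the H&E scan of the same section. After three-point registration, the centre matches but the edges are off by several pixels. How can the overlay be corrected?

A matching centre with drifting edges usually means a scaling error or closely spaced landmarks, although staining can also distort tissue.

1. Check the pixel size and aspect ratio of both images, especially if the error grows steadily outwards.
2. Choose a sharp anatomical ion image and place 8 to 12 landmarks around the perimeter and interior, using vessels, holes and corners.
3. Fit an affine transform, for example in Fiji's BigWarp, to correct scale and shear.
4. If irregular local errors remain, add landmarks and use a thin-plate spline. Warp the H&E so that ion intensities stay untouched.

Aim for agreement within one pixel at landmarks left out of the fit. Register torn pieces separately, and next time scan before removing the matrix so the laser marks provide a reference.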